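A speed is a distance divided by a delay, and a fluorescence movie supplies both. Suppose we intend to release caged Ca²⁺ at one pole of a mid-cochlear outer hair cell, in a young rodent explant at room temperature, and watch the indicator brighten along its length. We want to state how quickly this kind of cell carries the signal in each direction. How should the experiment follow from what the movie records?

Most people would first fill the cell through a whole-cell pipette, since that delivers known concentrations. To see why this falls short, consider what makes a distant pixel brighten. Ca²⁺ has to rise there, and its spread depends on the buffers along the way. A whole-cell pipette exchanges solutes with the cytosol, including a cage and a dye that are themselves buffers. The measured delay therefore belongs to the cell and pipette together.

The consequence is large. With NP-EGTA, Fluo-4 and a basal pipette of Cs⁺-based solution, apex-to-base spread in these cells is about three times slower than in intact, AM-loaded cells. Whether fresh chelator near the pipette, overall buffering or washout is responsible is unsettled. Each requires an open pipette, so the solution is to load across an unbroken membrane.

1. Dissolve NP-EGTA AM and Fluo-4 AM at 4 mM in DMSO. Immediately before loading, bring them to 20 µM in DMEM with 250 µM sulfinpyrazone.
2. Load explants for 40 min at 37°C, wash three times with L-15 and begin imaging at once at 22–24°C. Leave out cells that swell or bleb.
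3. Record through 470/40 nm excitation and 525/50 nm emission filters, confocally if background requires it.
4. Illuminate the apex or base at 355 nm for 5–150 ms, using a spot roughly 5 µm wide.
5. Calculate (F − F₀)/F₀ per pixel, where F₀ is resting fluorescence. Plot it over axial position and time, and obtain v = Δx/Δt from the front.

The last step follows from using fluorescence as a stand-in for Ca²⁺. Ester loading leaves concentrations unknown, and its large responses probably saturate the dye, which could raise apparent speed and hide asymmetry. When responses plateau, reduce the flash until they are distinctly smaller, and present speed against amplitude if it changes. Take v for each direction from these intact cells.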